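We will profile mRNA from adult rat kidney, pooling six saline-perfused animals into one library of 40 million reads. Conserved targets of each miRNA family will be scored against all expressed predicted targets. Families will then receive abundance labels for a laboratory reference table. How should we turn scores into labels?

Blood contamination is the obvious worry, but perfusion largely deals with it.

The harder problem is that an inhibitor's amount is being inferred from its effect. Once an effect is undetectable, having still less inhibitor changes little, and readings beyond neutral may have other origins. This is probably why, in mouse and human profiles, miRNAs with raised targets are not detectably scarcer than those with unshifted targets. Raised sets also tend to have long, GC-poor 3′UTRs, so the genes themselves may be responsible. Suspect the same in rat, where a high, medium and low scheme could invent its bottom tier.

Let only downward shifts suggest abundance:

1. Keep families with more than 50 expressed targets.
2. Test for lowering with one-sided Wilcoxon and Welch tests on log expression, labelling families with p < 0.1 in both "candidate abundant".
3. Label raised and unshifted families alike "no detected repression".
4. Compare 3′UTR length and GC content across the three groups.
5. Check by RT-PCR, comparing each shifted group separately with the unshifted one. If rat follows mouse, only the lowered group should differ.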